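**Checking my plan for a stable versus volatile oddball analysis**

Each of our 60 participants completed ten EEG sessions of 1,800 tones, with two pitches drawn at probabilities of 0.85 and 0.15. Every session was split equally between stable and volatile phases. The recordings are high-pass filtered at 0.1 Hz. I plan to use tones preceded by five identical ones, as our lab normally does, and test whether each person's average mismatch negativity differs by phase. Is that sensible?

**Best answer**

Yes. Requiring five predecessors causes trouble when a lightly filtered recording leaves only 50–60 trials per tone type and phase. The MMN then shows clearly while its smaller modulation can be missed, and a two-tone minimum is the better choice. You have ten sessions per person, so that shortage does not arise.

For N tones with probabilities p and q, your rule yields about N(p⁵q + q⁵p) deviants. With 9,000 tones per phase, that is roughly 600. A participant's interaction has standard error σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), where σ is single-trial noise and each n is a cell count. Yours will be about a third of what one session would give.

Go ahead as planned.

1. Label pitch changes after at least five identical tones as deviants in both phases.
2. Use the sixth tone of each run as the standard, so that it has the same minimum history.
3. Keep your filter, reject artefacts and count what remains. You should still have several hundred trials per cell.
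4. Prespecify the rule, electrodes and time window, including central sites and latencies around or just before 200 ms.
5. Compute deviant minus standard for each phase, average over each person's sessions, and test the stable minus volatile difference across participants.
6. Repeat the comparison with preceding run lengths matched across phases, to see whether local repetition accounts for it.
7. Report the effect size with its confidence interval. If the result is null, that interval tells readers how large a difference remains plausible.

Long runs establish a strong prediction before each deviant, and you have enough data to afford them.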